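A CD14 exclusion gate is meant to clear monocytes out of a lymphocyte analysis. It serves well in blood, but some genuine CD8 T cells in human liver also carry CD14, probably picked up from myeloid cells. The gate discards these strong cytokine producers along with its intended targets.

A gate for mouse innate lymphoid cells has the complementary fault. It accepts cells bearing a Rorc reporter but no visible T cell receptor, and so admits T cells whose receptor is dim. Whether discarding or collecting, both gates treat a shared feature as exclusive.

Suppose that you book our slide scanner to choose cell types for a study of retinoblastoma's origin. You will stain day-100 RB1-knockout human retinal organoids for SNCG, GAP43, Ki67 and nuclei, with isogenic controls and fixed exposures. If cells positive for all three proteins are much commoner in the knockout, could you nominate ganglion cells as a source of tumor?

This design also assigns identity by a staining rule, in a cell state for which the rule was never established. Whatever else meets it will lend its behaviour to the named population. Because your rule collects cells, expect inflation, as in the reporter gate. The extra cells here are dividing cone precursors, which stain for SNCG and can transcribe GAP43. You could pursue ganglion cells as the source even though single-cell profiles show their share declining.

We recommend replacing GAP43 with a cone-lineage marker and booking the confocal instead. Exclusion requires a z-stack of the very cell being scored, so a tumor map from the next section won't serve. The approach is not yet benchmarked, and RXRγ could repeat the CD14 problem, because it labels some real ganglion cells. If it excludes control neurons, try CRX or OTX2 and confirm tumor labelling. Then report Ki67 separately for SNCG-positive cells with and without the cone marker.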